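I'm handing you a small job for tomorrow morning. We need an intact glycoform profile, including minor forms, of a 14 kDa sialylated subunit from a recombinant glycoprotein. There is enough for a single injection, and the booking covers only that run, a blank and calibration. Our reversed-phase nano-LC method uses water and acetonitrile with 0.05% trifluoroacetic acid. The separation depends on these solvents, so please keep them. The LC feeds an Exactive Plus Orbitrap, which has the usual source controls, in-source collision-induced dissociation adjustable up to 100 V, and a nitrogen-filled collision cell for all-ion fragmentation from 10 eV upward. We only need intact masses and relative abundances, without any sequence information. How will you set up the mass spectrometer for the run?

Since we only want intact masses, my first thought is a gentle full scan with all collision energy off. The trouble is the trifluoroacetic acid. It pairs with protonated sites and can survive electrospray, spreading each glycoform over a ladder of 114 Da adducts. That could bury the minor forms, and with the solvents fixed, the instrument has to remove those adducts.

Would more heat do it? It helps desolvation, but I wouldn't trust it alone with tight ion pairs. Turning the source dissociation right up would strip more, but sialic acids are labile, and losing 291 Da turns one real glycoform into a convincing imitation of another. Neither the blank nor the calibrant will tell us where that begins for this protein.

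Then there's the collision cell. Its name suggests sequencing, but at minimum energy a 14 kDa ion spreads the collisional heating over thousands of vibrational modes. It could shed bound acid while keeping its covalent bonds, and it acts on ions already largely desolvated. With no precursor selection, all glycoforms are retained. I think that is our best bet, although sialic acid loss remains a risk, especially at higher charge states.

Must we stake the injection on it? No, because scan settings can alternate across a chromatographic peak. That costs some signal averaging, but gives us a direct comparison on the same eluting molecules, which a single fixed setting cannot.

So I'll calibrate, run the blank and acquire in positive mode, with the capillary near 275 °C, a range of roughly m/z 900 to 3500, resolution of 140,000 and modest source dissociation of about 20 V. I'll alternate all-ion fragmentation at 10 eV with an otherwise identical scan without it. I'm fairly sure we need deliberate declustering, and less sure that these exact energies are optimal. I'll quantify from the 10 eV scans, provided the adducts collapse without a shift towards less sialylated forms. If that shift appears, the abundances will come from the gentler scans, with each glycoform's adducts summed.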